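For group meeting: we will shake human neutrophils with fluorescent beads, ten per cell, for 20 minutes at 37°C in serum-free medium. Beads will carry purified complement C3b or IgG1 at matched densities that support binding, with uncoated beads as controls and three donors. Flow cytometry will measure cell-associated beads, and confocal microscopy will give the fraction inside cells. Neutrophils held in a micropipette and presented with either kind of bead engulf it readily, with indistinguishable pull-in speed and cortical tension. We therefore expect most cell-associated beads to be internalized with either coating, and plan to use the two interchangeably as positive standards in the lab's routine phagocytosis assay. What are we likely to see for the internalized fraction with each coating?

Let's see, both coatings support binding, uncoated beads cover background sticking, and confocal imaging separates attached beads from engulfed ones. So the measurement seems fine, and the question is whether a bound bead goes in.

The pipette result shows that neutrophils can engulf either kind. But pull-in speed and cortical tension describe the mechanics once engulfment is under way, and say little about what it takes to start. That cell has also been handled, deformed by suction and presented with a bead in sustained contact, which could prime it. In a shaken tube, a comparatively resting cell meets a bead by collision, and the coating has to supply the trigger.

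IgG1 should manage that, because clustering Fc receptors directly signals ingestion. C3b mainly binds CR1, which on resting neutrophils is good at tethering particles but poor at triggering uptake without further activation. Could something here provide that? Serum-free medium supplies no C5a, and no added factor I to convert C3b into the CR3 ligand iC3b. The beads carry no microbial signals, and the cells aren't adhering to a matrix. Isolation might prime them somewhat, but that would vary between preparations, which is awkward for a standard. Matching the coating densities doesn't equalize signalling, and ten beads per cell mostly buys more contacts.

So I'd expect most cell-associated IgG1 beads to be inside at 20 minutes, and a substantially smaller fraction of C3b beads, probably a minority, with the rest stuck on the surface. Flow cytometry could look much the same for both, and the exact fractions will have to come from your confocal counts.

At group meeting, I'd propose IgG1 as the positive standard for phagocytosis and present C3b as a binding control that is expected to internalize poorly under these conditions.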